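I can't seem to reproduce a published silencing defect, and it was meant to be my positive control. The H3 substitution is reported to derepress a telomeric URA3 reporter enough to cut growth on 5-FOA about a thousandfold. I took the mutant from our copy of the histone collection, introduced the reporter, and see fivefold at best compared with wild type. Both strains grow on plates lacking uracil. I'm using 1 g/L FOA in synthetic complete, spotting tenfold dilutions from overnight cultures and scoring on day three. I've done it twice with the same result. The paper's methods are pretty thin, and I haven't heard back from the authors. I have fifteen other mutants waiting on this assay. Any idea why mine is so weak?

My best bet is that your strain still makes wild-type H3. Some collections replace only one of the two H3-H4 loci, or keep a wild-type plasmid until you shuffle it out, and a reporter cross can bring an intact locus back in. Check both loci by PCR and sequence H3 from the actual strain you spotted, which also catches a wrong well. If a wild-type copy remains, remove it or pick a segregant lacking it.

If the genotype is right, I'd consider these in order:

- The reporter or background differs. Silencing varies greatly between telomeres, and the usual reporter is URA3 at truncated VII-L. Confirm the junction by PCR and test three independent isolates.
- Your stock has changed. Histone library strains can acquire suppressors or become diploid while keeping their markers. Check DNA content by flow cytometry beside a known haploid and diploid. If it's diploid, or the other checks find nothing, integrate the allele into a fresh haploid reporter strain, remove the second H3-H4 locus, and test three isolates beside an identically built wild type.
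- The FOA survivors have lost URA3 function. An early mutation can fill a culture with resistant cells while the remainder still grow without uracil. Patch a dozen survivors onto medium lacking uracil. Silenced cells will grow, whereas ura3 mutants won't, in which case restart from fresh Ura+ colonies.
- The selection is weak. Your 1 g/L is standard, but excess uracil or high pH reduces killing. Spot a strain with URA3 at its normal locus. If it grows, repour with about 50 mg/L uracil, keep the pH around 4 or below, and add FOA at about 55°C.

Growth without uracil is expected for both strains, because telomeric silencing switches on and off.

On the next plates, include a sir2 or sir3 deletion carrying your reporter, and photograph on days two, three and five. If it dies on FOA while wild type grows well, use it as your positive control and go ahead with the fifteen, once their genotypes are checked. Confirm any hits in rebuilt strains.

If the verified mutant still gives fivefold, measure URA3 and the native subtelomeric gene YFR057W by RT-qPCR. FOA sensitivity also reflects nucleotide metabolism, so the published thousandfold may overstate the change in silencing.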